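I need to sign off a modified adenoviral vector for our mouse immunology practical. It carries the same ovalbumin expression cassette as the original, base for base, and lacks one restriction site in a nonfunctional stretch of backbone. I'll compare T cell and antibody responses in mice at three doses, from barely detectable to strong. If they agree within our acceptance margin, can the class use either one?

An adenoviral tie in mice would give me pause if I were about to discard an antigen variant, since such a variant can still outperform wild type as mRNA or adjuvanted protein. Here, though, both vectors encode exactly the same antigen. Moving to either format would leave the backbone change behind and give me two identical preparations.

My question is simply whether these vectors are interchangeable in mice, and the dose series measures that directly. If the responses agree within the margin, I'll approve both for the practical.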